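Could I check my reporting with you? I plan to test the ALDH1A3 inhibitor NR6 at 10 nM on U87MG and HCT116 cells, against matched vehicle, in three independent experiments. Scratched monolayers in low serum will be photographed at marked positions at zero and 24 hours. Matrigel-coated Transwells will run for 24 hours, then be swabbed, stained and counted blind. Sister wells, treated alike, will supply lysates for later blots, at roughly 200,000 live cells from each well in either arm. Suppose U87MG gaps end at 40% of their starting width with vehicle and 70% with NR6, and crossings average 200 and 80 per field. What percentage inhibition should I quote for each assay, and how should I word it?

A cell in either assay spends 24 hours in NR6 while crawling into a gap or working through Matrigel. If the drug killed it or made it detach along the way, it would be scored as having failed to move. To explain these results through cell loss alone, however, roughly half or more of the treated cells would have to disappear. The sister wells, treated alike, yield about 200,000 live cells in both arms. Those counts could hide a small difference, but not a twofold one, so toxicity is not a credible explanation.

A cell at the scratch edge might also divide, helping to fill the gap without travelling. Low serum and a single day limit this, and the matching counts show that vehicle cells have not appreciably outgrown treated ones. The cells being measured are therefore alive and similarly numerous, and the difference is reasonably assigned to their movement.

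The scratch calculation must use the distance closed. Vehicle cells close 60% of the gap and treated cells close 30%, so inhibition is (60 − 30)/60, or 50%. The difference of 30 percentage points is not the percentage inhibition. For the Transwells, inhibition is (200 − 80)/200, or 60%.

Suitable wording would be: “In U87MG cells, 10 nM NR6 reduced scratch closure at 24 hours by 50% relative to vehicle (30% versus 60% closure) and reduced invasion through Matrigel by 60% (80 versus 200 cells per field). Live-cell yields were similar in parallel treated and vehicle wells.” Each percentage should carry its spread across the three experiments, and HCT116 needs its own figures.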